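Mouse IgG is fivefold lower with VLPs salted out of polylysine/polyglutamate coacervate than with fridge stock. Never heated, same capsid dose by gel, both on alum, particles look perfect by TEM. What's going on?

My best bet is polymer carryover. Particles released from these coacervates can raise less IgG on alum even when intact and never heated, though the mechanism is unsettled. Salt leaves both polymers in the sample, and polyglutamate may compete with the VLPs for aluminium hydroxide. Your gel and TEM would look fine while much of the dose went in unadsorbed. The release salt itself may also interfere.

Next is polylysine rebinding the capsids as the salt is diluted, masking epitopes or clumping particles. Third, if your VLPs normally carry RNA, they may have lost some, and with it their TLR7 stimulation.

Check adsorption first. Formulate both preparations exactly as for injection, spin down the alum, and run the supernatants on a gel beside the input. Include stock spiked with matching polyglutamate and salt, plus alum-free blanks, since leftover droplets also pellet. More free capsid in the released and spiked samples points to competition. Then compare alum-free samples at injection salt by light microscopy for droplets, DLS and native agarose gel, staining for RNA and protein. Larger size or shifted mobility suggests coating, especially if binding to a conformational antibody also falls. Less RNA per capsid suggests cargo loss, but confirm by extraction because polylysine can suppress staining.

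For either polymer problem, try purifying before lowering the salt. Run size exclusion in enough NaCl to dissolve the droplets fully, which may take 2 M, then exchange into saline with 10 mM histidine or Tris. Avoid phosphate, which also competes for alum. For small volumes, repeated high-salt washes on a 100 kDa filter can work if the polymers are short. If RNA is missing, use nuclease-free reagents and the mildest release that works. Your existing sera can help here, since a disproportionate fall in IgG2a or IgG2c against IgG1 fits RNA loss.

For the next mice, compare stock, stock in release buffer with and without polymers, released VLPs and purified released VLPs, with endotoxin checked and adsorption measured. Put the stock through the same cleanup. If purified particles still underperform, suspect subtle epitope damage and try shorter polylysine, which releases at lower salt.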